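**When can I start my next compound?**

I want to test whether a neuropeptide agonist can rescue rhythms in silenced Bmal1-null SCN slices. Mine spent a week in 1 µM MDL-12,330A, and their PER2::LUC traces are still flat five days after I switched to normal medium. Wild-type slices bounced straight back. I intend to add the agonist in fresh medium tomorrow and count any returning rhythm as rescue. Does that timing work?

Do a second drug-free washout and record for at least a week before adding the agonist. After prolonged MDL-12,330A, Bmal1-null slices usually restart only at the second medium change, even when wild types recover at the first. Tomorrow's fresh medium could therefore produce your apparent rescue by itself. Transfer the inserts to 1.2 mL of warm medium with 0.1 mM luciferin, seal them, and watch for repeated peaks at 36 °C. The evidence is limited, so count how many restart. Test any that remain flat with agonist against a matched vehicle change.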